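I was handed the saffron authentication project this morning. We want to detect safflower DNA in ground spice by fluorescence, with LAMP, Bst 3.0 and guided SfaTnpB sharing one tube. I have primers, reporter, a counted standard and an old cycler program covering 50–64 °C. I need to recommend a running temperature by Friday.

What do I actually need from LAMP? Only a little product, possibly too little for a gel, since each activated nuclease cuts many reporters. Protecting cleavage comes first, so that program is centred roughly ten degrees too high. SfaTnpB tolerating 55 °C alone guarantees nothing in the mixture.

I'll try 42–54 °C in two-degree increments, comparing reporter signal with blanks. If primers or polymerase hinder cleavage, I'll reduce them, then retest the cooler settings at low copy numbers. My guess is 46–48 °C, but with these untried primers, reliable detection must decide.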